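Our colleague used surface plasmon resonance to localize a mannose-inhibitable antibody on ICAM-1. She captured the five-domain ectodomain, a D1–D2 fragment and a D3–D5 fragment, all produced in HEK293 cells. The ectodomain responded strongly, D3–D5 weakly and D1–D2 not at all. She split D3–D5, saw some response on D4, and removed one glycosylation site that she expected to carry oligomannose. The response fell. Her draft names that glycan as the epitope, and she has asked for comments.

A fragment's response does not reliably predict the response of either its parts or the whole protein. An unreactive piece can contain a strongly binding domain despite a common host, and a reactive piece can present a glycan that is unnecessary in the intact molecule. D1 and D2 thus remain open, and D4 is only a lead. The first effect rests on few antibodies, so only measurement will tell whether it applies here.

The priority is to run all five single domains beside both fragments and the ectodomain, buying stock proteins where possible. Include preferably two control antibodies per domain, because one accessible epitope says little about another. Retain the test antibody's original isotype, as reformatting can weaken binding.

Next, compare untreated, mock-treated, PNGase F-treated and denatured, reduced ICAM-1. Loss on digestion with survival on denaturation points to sugars rather than folding. Check digestion before interpreting any residual response.

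Mannose inhibition is compatible with a requirement for complex glycans. She should test protein from GnTI-deficient cells, after verifying that it is lighter. A reduced response indicates reliance on processed glycans.

One chosen mutant is insufficient. In each reactive domain, she should remove every N-linked site separately and run concentration series at matched capture levels. Divide the area under each response-versus-concentration curve by the wild-type area. Decreases nominate contacts, and increases may reflect unshielding. Check the nominees' glycan class against site-specific mass spectrometry.

The decisive experiment puts those mutations, separately and combined, into the ectodomain, and also deletes the implicated domain. If binding persists, the contact may be incidental or other sites may substitute. If no fragment accounts for the strong response, mapping should continue in the ectodomain itself.

For now, the draft should say only that the antibody binds isolated D4 and probably contacts that glycan there. Blocking activity and recognition of native ICAM-1 need separate tests.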